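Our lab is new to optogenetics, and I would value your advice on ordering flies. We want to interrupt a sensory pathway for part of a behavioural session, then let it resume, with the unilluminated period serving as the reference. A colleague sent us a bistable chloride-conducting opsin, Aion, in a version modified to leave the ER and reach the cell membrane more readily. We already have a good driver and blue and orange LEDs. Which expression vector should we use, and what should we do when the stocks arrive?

Order it in a 5×UAS vector, such as pUAST-attB at attP2. The strongest vector looks like insurance against weak silencing, but your version already puts protein on the surface efficiently. Pushing it harder can disturb the pathway during the very period you intend to use as a reference. Dark conductance, stray light and cellular stress are possible reasons, though none is established.

To be cautious, include no translational booster such as Syn21, and do not rely on mammalian soma-targeting tags to help in flies. Should the budget stretch to a stronger line too, use the same landing site.

When the stocks arrive, begin in the dark. Raise the experimental cross with and without retinal, raise both parental controls, and assay them all without activation. The retinal-fed experimental animals should be indistinguishable in practice from the rest. If they differ, make the rearing and handling light-tight, and turn expression down if the difference persists. Seeing inhibition under the LED would not clear them, as partly disabled neurons can still be inhibited further.

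Then set the illumination. For larvae, start at 460 nm, 0.08 mW/cm², for 30 seconds. Aion stays open long enough to build up under faint light. Adults may need different settings.

Finally, assign different animals to each delay and to a reversal test. Channel opening decays approximately as exp(−t/15), with t in minutes, although behaviour may recover on another schedule. Sample through the end of your planned interval. For reversal, apply 595 nm at 7 mW/cm² directly after activation.

A usable line has ordinary starting behaviour, a clear if incomplete reduction across the interval, and recovery on reset. Move to higher expression only when the starting behaviour is sound and the reduction is too small. That may happen in your cells, since this advice rests on experience with a single opsin in a single larval circuit.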